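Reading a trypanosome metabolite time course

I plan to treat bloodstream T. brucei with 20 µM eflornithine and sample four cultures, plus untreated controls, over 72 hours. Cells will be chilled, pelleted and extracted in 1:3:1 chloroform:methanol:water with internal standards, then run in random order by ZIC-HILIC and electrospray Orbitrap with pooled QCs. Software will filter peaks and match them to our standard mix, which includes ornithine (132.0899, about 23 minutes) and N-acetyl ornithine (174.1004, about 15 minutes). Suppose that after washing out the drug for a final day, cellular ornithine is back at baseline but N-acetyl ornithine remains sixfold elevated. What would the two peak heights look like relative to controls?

The ornithine peak would be about the same height as in the controls, and the N-acetyl ornithine peak would be about six times its control height, assuming equal cell numbers and signals within the detector's linear range.

One might wonder whether the two signals could come from a single compound. Their masses differ by 42.0105, which corresponds to C2H2O, and N-acetyl ornithine can lose that group as ketene in the electrospray source to give an ion with the mass of protonated ornithine. If that ion were counted as ornithine, the elevated acetyl compound would make ornithine appear to stay high after washout.

For that to happen, however, the two would have to elute together. Source fragments and adducts form after the column, so they carry the retention time of their parent. Any ornithine-like fragment of N-acetyl ornithine would appear at about 15 minutes, while true ornithine appears at about 23 minutes. An eight-minute gap is far wider than an ordinary chromatographic peak or normal retention drift, and your software matches each peak to its own authentic standard. The same separation prevents an ornithine adduct from being counted as N-acetyl ornithine. The two measurements are therefore independent.

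Each compound is also compared with itself in the controls, so differences in how efficiently the two ionise cancel out of the fold changes. Their raw heights need not stand in a six-to-one ratio to each other. In the protonated ion traces, you would see a peak at m/z 133.097 and 23 minutes at about 1 times control, and a peak at m/z 175.108 and 15 minutes at about 6 times control.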